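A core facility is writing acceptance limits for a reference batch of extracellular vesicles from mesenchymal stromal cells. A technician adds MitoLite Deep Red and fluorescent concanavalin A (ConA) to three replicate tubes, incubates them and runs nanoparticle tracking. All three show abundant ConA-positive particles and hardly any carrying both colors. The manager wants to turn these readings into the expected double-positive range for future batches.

**1. Does agreement among the tubes justify setting the range?**

It does not. Whatever their separate targets suggest, ConA can all but eliminate MitoLite detection during joint incubation, and every replicate would share that error.

**2. How should replacement data be collected?**

Label fresh aliquots with MitoLite, wait perhaps an hour, and only then add ConA for another hour. The optimal wait remains unsettled.

**3. What must be checked before limits are fixed?**

Compare each channel's positive fraction (fluorescent divided by scatter concentration) against its matched single stain. A deficit beyond replicate variation calls for later or less ConA.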